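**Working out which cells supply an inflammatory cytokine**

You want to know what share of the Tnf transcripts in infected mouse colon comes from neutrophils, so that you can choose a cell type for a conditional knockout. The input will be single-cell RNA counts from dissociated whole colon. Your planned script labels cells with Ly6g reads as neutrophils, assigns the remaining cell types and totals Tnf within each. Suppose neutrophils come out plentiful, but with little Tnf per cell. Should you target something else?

**Problem:** Correct the labels before choosing a target. In mice, distal colonocytes carry abundant Ly6g RNA of their own, with or without infection. Your rule puts them in the neutrophil group, inflating its size and mixing epithelial expression into its Tnf average. It also removes those cells from the epithelial total. The pattern is established in young adult female BALB/c mice, and you should allow for it in other animals too.

**Remedy:**

1. Remove the rule that assigns identity from Ly6g.
2. Cluster the cells and identify neutrophils by Csf3r and Cxcr2.
3. Identify epithelium by Epcam, Krt8 and Krt18. Keep those clusters labelled as epithelial however much Ly6g they contain.
4. For each mouse, divide the Tnf counts in each cell type by the Tnf counts in all recovered cells. Recalculate mean expression per cell as well.

**Decision:** Discard the original ranking, and shortlist knockout targets from the recalculated table, with the Csf3r- and Cxcr2-expressing cluster as its neutrophil entry.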